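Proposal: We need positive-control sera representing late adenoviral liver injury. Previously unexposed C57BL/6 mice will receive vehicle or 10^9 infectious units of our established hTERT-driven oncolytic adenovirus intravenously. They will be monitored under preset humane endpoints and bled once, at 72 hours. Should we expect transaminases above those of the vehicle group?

Review: A lone bleed can mislead when the response of interest falls at another time. With Δ24 vectors in BALB/c mice, for example, an early rise associated with liver macrophage death, probably caused by capsids, can disappear by day two. Safety comparisons therefore need samples at both 12 and 48–72 hours.

You, however, want only the late injury linked to viral gene expression, and hTERT-driven viruses at this dose in C57BL/6 mice typically raise transaminases by 72 hours. Your collection time suits your purpose, so expect an elevation. Late injury varies between labs, and your planned comparison with vehicle will check that it occurs in yours. Proceed with the single bleed.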